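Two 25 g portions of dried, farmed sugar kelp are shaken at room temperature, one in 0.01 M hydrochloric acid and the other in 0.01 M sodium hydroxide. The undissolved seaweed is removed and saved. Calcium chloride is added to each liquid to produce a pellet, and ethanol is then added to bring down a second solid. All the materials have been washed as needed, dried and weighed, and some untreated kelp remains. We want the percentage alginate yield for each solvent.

Start with how the pellet forms. These solvents liberate fucoidan but little alginate, which probably remains bound by calcium in the cell wall. Added calcium then collects a mixture that can hold more fucose than mannuronic acid.

Let S be the dry raw seaweed mass, P the washed, dry pellet mass, and f the fraction of that pellet that is alginate. It follows that:

Yield (%) = 100 × P × f ÷ S.

Weighing alone assumes that f equals one, and so overstates yield by a factor of 1/f. After mild extraction, the error can be severalfold, possibly tenfold or more. Finding f therefore matters most.

Alginate consists of mannuronic and guluronic acid units, so we release and measure them. Hydrolyse portions of the kelp, residue and both precipitates in 72% sulfuric acid at 30 °C for one hour, then in 4% acid at 121 °C for one hour. Use anion-exchange chromatography to obtain their mass fractions, M and G. Also measure fucose for fucoidan and glucose for laminarin, remembering that cellulose contributes glucose in the biomass. Determine ash, since a pellet without fucose could still be full of salt.

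Hydrolysis recovers uronic acids incompletely. A known alginate treated identically supplies the fractional recoveries, rM and rG. Hydrolysis also adds water to each unit, which the factor 0.907 removes. Hence:

f = 0.907 × (M/rM + G/rG).

Nothing guarantees that calcium caught all the dissolved alginate. Repeat the calculation for the ethanol solid, report it separately, and name both fractions from their measured sugars.

Finally, conservation of mass provides a check. For each sugar:

Amount released = S × starting fraction − residue mass × residue fraction.

The two precipitates together should not exceed this amount.

Typical values of f are not well established, and washing affects them, so determine your own for each solvent. Until then, report "CaCl₂-precipitated solids, alginate content undetermined".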